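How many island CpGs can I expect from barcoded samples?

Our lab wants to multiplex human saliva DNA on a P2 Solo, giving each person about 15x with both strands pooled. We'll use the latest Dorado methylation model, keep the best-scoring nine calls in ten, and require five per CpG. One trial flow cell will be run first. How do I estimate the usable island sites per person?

Count the trial sites that have five calls before filtering but fewer afterwards, separately for each genomic context. Use one genome-wide threshold, pool strands as planned, and list sites already under five apart.

With Remora on R10.4.1, filtering costs islands disproportionately, so mean coverage overpredicts usable sites. Dropout isn't established for your model, depth or pooling, which is why you need your own count.

If island losses are small, report them and carry on. If they're large, use Rockfish, which keeps all calls, unless distinguishing 5mC from 5hmC is essential.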